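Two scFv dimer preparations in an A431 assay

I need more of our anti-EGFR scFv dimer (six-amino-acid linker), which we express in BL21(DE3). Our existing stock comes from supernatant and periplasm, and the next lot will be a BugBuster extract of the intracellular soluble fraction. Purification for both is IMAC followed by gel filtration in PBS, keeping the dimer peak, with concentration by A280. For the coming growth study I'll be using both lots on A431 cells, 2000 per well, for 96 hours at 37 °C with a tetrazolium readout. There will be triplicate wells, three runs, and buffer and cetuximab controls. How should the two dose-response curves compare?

The main thing to weigh is whether the extracted protein folds like the secreted material, since scFv disulfides form poorly in BL21(DE3) cytoplasm. However, your construct is evidently exported, and BugBuster releases periplasmic contents too, so much of the soluble, cell-associated scFv is probably already processed and oxidised. Misfolded chains mostly pellet or separate as aggregates on gel filtration. Shifting potency twofold would require about half of the purified dimer peak to be inactive, which is unlikely. Short-linker dimers can redistribute over time, but that depends on sequence and conditions, which your lots share.

Lysate could also bring more endotoxin or detergent. Two columns should remove nearly all the detergent, and although some endotoxin may remain, A431 growth is not especially sensitive to it. Neither is likely to rival the effect of EGFR blockade.

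I would expect the two curves to overlap within normal assay variation, with similar IC50 values and maximal inhibition at matched A280 concentrations. Run the lots side by side on the same plates as planned, and treat them as interchangeable if they agree.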